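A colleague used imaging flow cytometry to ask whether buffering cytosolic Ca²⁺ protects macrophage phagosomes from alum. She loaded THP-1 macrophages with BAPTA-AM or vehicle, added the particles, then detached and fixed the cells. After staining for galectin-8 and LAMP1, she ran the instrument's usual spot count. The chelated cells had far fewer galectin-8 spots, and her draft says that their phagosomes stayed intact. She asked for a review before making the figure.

Repeat the run with galectin-3 as the primary damage marker, and report galectin-8 as a separate response. Galectin-8 recruitment can itself depend on local Ca²⁺ leakage, so BAPTA-AM may remove the spots from phagosomes that are still broken. Acquiring more cells only makes that misleading count more precise. Galectin-3 recruitment survives chelation.

Include vehicle, BAPTA-AM and equimolar EGTA-AM, each with and without alum, at a dose giving a clear, unsaturated galectin-3 response. Build each spot mask independently, and never gate on galectin-8-positive events. For each arm, subtract the mean number of galectin-3-positive compartments per cell without alum from the mean with alum. Compare these differences, paired by independent experiment.

If galectin-3 holds or rises while galectin-8 falls, suspect failed recruitment and withdraw the claim of intact phagosomes. If both fall, confirm protection by measuring release of preloaded dextran. That assay also addresses small lesions, which galectin-3 can miss.

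The evidence for Ca²⁺ dependence comes from bacterially damaged phagosomes, so check it for alum by comparing the fraction of galectin-3-positive compartments carrying galectin-8 across arms.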